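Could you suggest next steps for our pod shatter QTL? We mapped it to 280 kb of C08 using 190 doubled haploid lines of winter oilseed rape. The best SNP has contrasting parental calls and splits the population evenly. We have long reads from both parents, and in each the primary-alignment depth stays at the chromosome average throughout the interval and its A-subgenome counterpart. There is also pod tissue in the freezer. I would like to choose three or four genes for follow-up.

You can proceed with an ordinary comparison of alleles. In rapeseed, I hesitate when a tidy SNP is the only evidence that both parents have the region, since a C segment replaced by its A homoeologue can still yield convincing calls. That would leave depth near zero on C and about double on A. Yours is normal on both, in both parents, so copy presence is already settled.

1. Call variants between the parents across the 280 kb, using reads confidently placed on C08.
2. Annotate their likely effects, giving priority to disrupted reading frames, splice changes, substitutions at conserved residues and promoter insertions.
3. Confirm the interesting variants by Sanger sequencing with C-specific primers.
4. Type those variants in lines with crossovers in or near the interval, and see which still track shatter resistance.
5. Measure expression of the remaining genes in your frozen pods, matching developmental stages and using assays that separate C transcripts from A.

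Take the best-supported genes into mutant or complementation tests, because linkage alone will not tell you which is responsible.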